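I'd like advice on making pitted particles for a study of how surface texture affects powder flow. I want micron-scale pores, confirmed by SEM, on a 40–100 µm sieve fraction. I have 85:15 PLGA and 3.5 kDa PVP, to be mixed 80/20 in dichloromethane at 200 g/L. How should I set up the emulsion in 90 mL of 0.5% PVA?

Your open choice of oil volume controls how hard the bath pulls solvent from the droplets, and it is tempting to make that pull as strong as possible. Many forming steps, though, work best at moderate strength. Yeast geneticists meet this when they nick DNA on both sides of a repeated gene to multiply it: two strong nicks can add fewer copies than an unequal pair, possibly because repair is disrupted.

Your equivalent would be keeping dichloromethane under its water solubility of about 1–1.5%. PVP domains would probably set before they could enlarge, and you might dismiss texture as unimportant after testing nearly smooth particles.

For your blend, micron-scale pores occupy a narrow range just above saturation, at 2–2.5% oil to water. Expect submicron pores at 1% and few or small ones from 3%. Inject 1.8 mL, homogenize at 10,000–13,000 rpm for one minute, evaporate overnight, freeze-dry and wash. Because your bath is fairly large, also image batches made with 1.35, 2.25 and 2.7 mL.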